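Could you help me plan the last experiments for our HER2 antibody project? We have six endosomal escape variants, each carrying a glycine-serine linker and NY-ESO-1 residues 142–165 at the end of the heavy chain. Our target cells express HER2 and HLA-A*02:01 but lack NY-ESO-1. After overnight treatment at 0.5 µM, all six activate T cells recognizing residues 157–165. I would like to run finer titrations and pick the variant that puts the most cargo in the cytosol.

Hold the titrations and change the insert first. Your fusions end at residue 165, the epitope's C-terminal anchor, so they may load HLA on the cell surface without being internalized. All six could look active even if none escaped, and finer dosing would not separate that background from delivery.

First, keep residues 142–156 as your upstream flank and continue the native sequence beyond the epitope. On one carrier, make 142–172, 142–175, 142–178 and 142–180, giving tails of 7, 10, 13 and 15 residues. I would favor the last two. A tail blocks surface loading and makes the proteasome generate the final C-terminus, but one shorter than seven residues may yield no presentation at all. These lengths are borrowed from a single different epitope and platform, which is why you should screen them.

Second, expose targets to each fusion at 0.2–1 µM for 3 hours at 4 °C, with a separate set at 37 °C for 18 hours. Include your present construct. Wash, add T cells and measure interferon-gamma. If you also stain for peptide–HLA, start near 4 µM. Take the insert with the strongest warm response and no cold response.

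Third, put that insert on an escape-deficient antibody, and test the active version on HER2-negative, HLA-A*02:01-positive cells. Both should sit at background. Knocking out TAP in your targets should substantially reduce presentation.

Fourth, treat targets separately with inhibitors of the proteasome, ERAP1 and ER-to-Golgi transport. Each should almost eliminate activation while leaving the response to pulsed minimal peptide intact. A partial drop points to more than one route. Stay with interferon-gamma here, since drug toxicity distorts killing assays.

Finally, move the validated insert onto all six variants and run your titrations. Differences between them can then support a delivery ranking.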